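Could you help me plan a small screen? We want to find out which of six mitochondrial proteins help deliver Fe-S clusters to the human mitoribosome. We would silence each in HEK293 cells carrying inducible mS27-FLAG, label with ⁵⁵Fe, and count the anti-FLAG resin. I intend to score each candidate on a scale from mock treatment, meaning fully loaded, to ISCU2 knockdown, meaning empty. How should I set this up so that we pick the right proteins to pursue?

Before screening, measure what ISCU2 knockdown does to both lysate and resin counts, because it may not give you an empty ribosome reading. Cells depleted of core Fe-S assembly factors accumulate iron, and pull-down counts may rise even when the clusters are real. That would turn your scale upside down. Results differ between labs, so you need a pilot in your own line.

1. Use mS27-FLAG cells and a tag-only line expressing mitochondria-targeted FLAG-EGFP. Give each a mock treatment, ISCU2 siRNA, or combined siRNAs against the cluster-ligating subunits mS25 and bS18m.
2. Transfect on days 0 and 3, and add ⁵⁵Fe-transferrin after the second transfection.
3. Induce with 2 μg/ml doxycycline on day 4, and harvest on day 6.
4. Lyse mitochondria-enriched fractions and pull down. Divide lysate and resin counts by input protein.
5. Confirm the knockdowns, and blot for bait and partners to measure recovery.

If ISCU2 depletion lowers bait counts with steady background and recovery, it is a valid positive control, since contaminating iron can only add counts. If counts hold or climb while lysate iron or background rises, it is uninformative. If nothing changes, you need independent evidence for the clusters.

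The mS25/bS18m arm tests specificity by another route. Expect a signal of roughly three times background to fall to about background, and confirm that lysate ⁵⁵Fe stays similar. Losing these subunits impairs small-subunit assembly, so this ties the iron to the particle without placing it at the cysteines.

Once that arm shows a specific signal, run the screen with tag-only background as the bottom of your scale, collecting lysate counts and recovery blots for every candidate. Pursue those that lower bait counts with steady background and recovery. Keep any that raise lysate iron without lowering bait counts on the list as unresolved.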